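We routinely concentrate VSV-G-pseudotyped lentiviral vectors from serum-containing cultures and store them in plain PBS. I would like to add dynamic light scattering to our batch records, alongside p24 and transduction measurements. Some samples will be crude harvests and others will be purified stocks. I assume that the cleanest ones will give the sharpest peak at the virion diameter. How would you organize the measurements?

Your cleanest samples may give the largest diameters. Serum proteins keep these virions apart, and without enough of them the vector can self-aggregate even in neutral, calcium-free PBS.

Begin by predicting each sample from its composition. Little serum per virion suggests a main peak at 400-500 nm, while abundant serum suggests 60-100 nm, overlapping serum's own particles. Serum with calcium above about pH 7.4 can produce a separate state near 200 nm, which you can test by adding EDTA beforehand.

Then measure unfiltered samples, diluent and processed mock with identical settings. Titrate serum up to 10% across several vector dilutions, holding pH below 7.4. Divide the large peak's intensity by the free-virus peak's intensity, and look for a decrease as the serum-to-virus ratio grows. Serum scattering can mimic this, so verify that treated aliquots retain their signal after 0.2 µm filtration.

Finally, match serum, pH, calcium and standing time between batches, because p24 and transduction both vary with state. Treat these single-laboratory sizes as provisional, especially for chromatographically purified or stabilized stocks.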